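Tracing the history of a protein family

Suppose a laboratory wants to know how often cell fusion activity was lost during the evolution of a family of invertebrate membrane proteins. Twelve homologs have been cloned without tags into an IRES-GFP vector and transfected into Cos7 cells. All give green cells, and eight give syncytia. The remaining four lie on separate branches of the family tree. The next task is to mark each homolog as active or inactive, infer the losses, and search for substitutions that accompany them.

Every inferred loss depends on a negative assay, so the four negatives must be secured first. A downstream IRES-GFP cassette can make a weak but functional fusogen appear inactive. One such error on an isolated branch creates a false evolutionary loss and implicates substitutions that never abolished function.

Fluorescence offers little protection, because GFP is translated independently of the upstream protein. The cassette may lower that protein below a threshold for fusion, although the mechanism is unknown. The evidence is qualitative, and each family needs its own check.

1. Clone the homologs into one backbone, untagged and alone on their transcripts. Begin with the four negatives, before adding any tags. The eight clear positives need recloning only if activity is to be ranked.
2. Transfect a receptive line such as Cos7 or 293T, monitoring delivery with a GFP plasmid in parallel wells. Include empty vector and a known fusogen in every line, and disregard negatives wherever that fusogen fails.
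3. Stain nuclei and F-actin, and score syncytium frequency. For size, average two diameter measurements per syncytium, sampling at least 30 across four wells. Compare constructs by Kruskal-Wallis and Dunn's tests.
4. Run each reporter construct beside its plain counterpart at matched times, such as 18 and 48 hours. Do likewise for any tagged version later used to locate the protein. A vigorous homolog that tolerates a modification cannot vouch for a feeble one.
5. Code a homolog that reproducibly fuses cells only when expressed alone as active, noting that detection depends on the construct. If every format fails, record no detectable fusion under those conditions, and examine expression and surface delivery.

Only then should the states be placed on the tree. Remaining negatives mark possible losses, while any rescued homolog joins the active group in the search for substitutions.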